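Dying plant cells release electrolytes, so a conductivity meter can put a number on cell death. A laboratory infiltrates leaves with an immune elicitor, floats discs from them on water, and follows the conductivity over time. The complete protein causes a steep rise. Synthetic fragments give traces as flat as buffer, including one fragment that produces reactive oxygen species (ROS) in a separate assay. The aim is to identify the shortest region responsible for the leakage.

The usual approach excludes fragments with flat traces, but this confuses sequence with format. Leakage reports death, and a segment that is nonlethal when free can kill on a carrier. Therefore, keep peptides for ROS and measure leakage using purified, uncleaved His-tagged maltose-binding protein fusions. Apply equal molarities well above the complete protein's half-maximal dose, for example 1 µM. Exclude a segment only when its intact fusion repeatedly tracks the carrier alone while a longer fusion causes leakage. Evidence comes from one family, so compare your core free and fused.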